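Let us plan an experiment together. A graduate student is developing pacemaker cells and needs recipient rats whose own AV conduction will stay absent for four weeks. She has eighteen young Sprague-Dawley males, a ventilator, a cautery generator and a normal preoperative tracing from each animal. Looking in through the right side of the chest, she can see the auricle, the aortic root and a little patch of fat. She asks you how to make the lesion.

The customary answer is to drive a needle electrode toward the node, and its flaw appears when you take it out. Coagulated muscle grips the metal and comes away with it. She might lose around half her animals to hemorrhage within the hour.

Tell her that she can leave the heart wall unbroken. She should take a blunt, well-polished wire and simply rest it on the myocardium between that patch of fat and the aorta. Three seconds of coagulation at 25 watts can destroy the node beneath, and she will see P waves marching independently of slow ventricular beats.

Now, write down the width, which is about 0.8 millimeters. Bluntness alone will not protect her rats. The aorta is so close that a two-millimeter tip usually touches it, and then they bleed to death anyway.

The evidence here is narrow, and needles have served some laboratories well. Before committing any cells, she should follow a few rats for the full month and see how many of those she started with are alive and still blocked.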